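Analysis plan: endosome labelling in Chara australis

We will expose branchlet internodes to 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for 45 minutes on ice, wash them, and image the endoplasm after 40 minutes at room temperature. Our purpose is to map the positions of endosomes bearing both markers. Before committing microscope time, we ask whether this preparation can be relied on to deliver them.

It can be relied on for these cells and dyes. The preparation gives detectable FM4-64 in over nine out of ten Alexa-positive endosomes, though not in every one. A 10 minute pulse at room temperature with a 20 to 30 minute chase would leave more than four out of ten without it, creating an appearance of sorting.

The reason for the improvement is less secure than the improvement itself. Longer exposure and chase may simply lift weak FM4-64 signals above detection, so we will not attribute the outcome specifically to ice. Nor will we present high overlap as excluding sorting, since cooling could modify traffic. Neither point prevents us from co-labelling endosomes for the map.

We will identify puncta independently in each channel with fixed thresholds. Our labelling measure will be the number containing both dyes divided by the number containing Alexa, calculated per cell. Intensity correlation will be reported on its own, and a moderate value will not count as failure. We will proceed with the preparation as specified.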